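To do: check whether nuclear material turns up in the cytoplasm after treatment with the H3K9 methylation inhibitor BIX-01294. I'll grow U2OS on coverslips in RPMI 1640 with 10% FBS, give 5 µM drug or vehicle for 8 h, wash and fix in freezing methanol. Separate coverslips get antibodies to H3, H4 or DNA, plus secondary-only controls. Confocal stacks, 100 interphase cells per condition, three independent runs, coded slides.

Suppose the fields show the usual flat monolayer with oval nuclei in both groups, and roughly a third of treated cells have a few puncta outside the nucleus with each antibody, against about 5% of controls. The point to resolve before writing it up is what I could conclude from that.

We should first ask whether these cells are simply dying, since BIX-01294 can be toxic and disintegrating nuclei release chromatin. To take us from 5% to a third, death would have to involve nearly 30% of the scored cells. We would then expect rounding, gaps in the monolayer and shrunken or fragmented nuclei. Instead we have flat cells with oval nuclei and a few discrete puncta. Washing might remove some dead cells, but that wouldn't put puncta into those remaining, so death is an unlikely explanation.

Could the staining mislead us? Anti-DNA can detect mitochondrial nucleoids, but these lack H3 and H4, and both histones show the same increase. Provided the secondary-only controls are clean, agreement among three antibodies makes background unlikely, and the stacks let us distinguish separate puncta from nuclear folds.

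We can conclude that eight hours of 5 µM BIX-01294 raises the fraction of U2OS cells with cytoplasmic histone and DNA puncta roughly six- to sevenfold, consistent with chromatin appearing outside the nucleus in otherwise intact-looking cells. We should attribute this to the treatment, since we haven't shown that reduced H3K9 methylation is the cause. Showing that individual puncta contain both DNA and histones would take co-staining.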